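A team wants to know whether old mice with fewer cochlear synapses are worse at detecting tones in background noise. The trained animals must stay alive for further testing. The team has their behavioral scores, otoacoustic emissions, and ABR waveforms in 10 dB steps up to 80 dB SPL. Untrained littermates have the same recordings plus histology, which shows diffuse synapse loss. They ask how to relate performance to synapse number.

Most people would correlate performance with wave 1 at 80 dB SPL, hoping to sidestep outer hair cell differences. Consider what that correlation inherits. Surviving synapses drive the fibers that generate wave 1, so approximately

amplitude = a + k × synapses + e.

If e is unrelated to synapses and behavior, then

r(behavior, amplitude) = r(behavior, synapses) × r(synapses, amplitude).

A poorer proxy thus weakens the very association being sought. For diffuse loss, amplitude at 60 dB SPL is a better proxy than amplitude at 80 or a growth slope, possibly because it draws less on remote cochlear regions.

Extract wave 1 at 60, verifying that impaired ears have measurable peaks. In the littermates, fit synapses = b0 + b1 × amplitude at corresponding frequencies. The best level is not established across strains, so check it against 70 and 80 with animal-grouped cross-validation before looking at behavior. Then predict counts in the trained mice and regress their scores on those predictions.

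Repeat the regression with emission thresholds included. Hair cell dysfunction accompanies synapse loss, so an association alone cannot implicate synapses.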